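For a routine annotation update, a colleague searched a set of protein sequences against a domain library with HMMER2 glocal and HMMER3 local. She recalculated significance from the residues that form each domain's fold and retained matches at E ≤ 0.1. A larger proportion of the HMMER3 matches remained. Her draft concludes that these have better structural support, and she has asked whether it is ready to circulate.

Higher retention does not establish that conclusion, because HMMER3's false matches also survive more readily. At 0.1, expect roughly four fifths of its reported wrong-superfamily matches to remain, against about half of HMMER2's. Intuition points the other way, as glocal alignments gain from having poor loops discounted. The cause is unsettled, though HMMER3's reporting of prefiltered fragments probably plays a part.

The revision should compare the programs at equal false-positive rates. She should search structurally classified sequences against the full library, identify every model belonging to each superfamily, and treat the remaining matches as negatives. For each program, she should divide the number of negatives passing a trial cutoff by the number reported, adjusting the cutoff until she reaches her target. For 10%, sensible first tries are 3.5e-4 for HMMER2 and 1e-6 for HMMER3, several hundred times stricter.

These values may not transfer, so she should measure errors and sensitivity on superfamilies kept aside. The draft should also give counts, and explain that passing 10% of negatives does not mean 10% of accepted annotations are wrong.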